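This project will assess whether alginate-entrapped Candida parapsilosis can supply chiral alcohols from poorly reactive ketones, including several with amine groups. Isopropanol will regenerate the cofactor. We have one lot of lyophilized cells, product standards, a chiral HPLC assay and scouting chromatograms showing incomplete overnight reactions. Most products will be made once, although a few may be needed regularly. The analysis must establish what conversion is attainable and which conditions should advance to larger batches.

The usual approach would evaluate calcium beads alone and exclude zinc as toxic. This can underestimate attainable conversion, because fresh zinc beads can reduce sluggish ketones substantially further, even with amine substrates and prolonged curing. Zinc's cost appears with repeated use, so it will be our first candidate for one-time preparations.

1. We will dissolve sodium alginate (0.8 g) in water (40 mL) at 50 °C. Once cool, it will be stirred for one hour with lyophilized cells (4 g) suspended in water (20 mL).
2. Equal portions will be dropped into chilled zinc chloride or calcium chloride (2% w/v) to give 1.5–2 mm beads. These will harden for 12 hours and receive three Tris washes (50 mM, pH 7.5).
3. Reactions will be shaken at 30 °C with 0.3 g beads per mL of Tris (25 mM, pH 7.0), ketone (10 mM) and isopropanol (4% v/v).
4. Free-cell controls will match both biomass and ketone concentration, since otherwise no gain could be attributed to entrapment.
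5. Conversion will be determined at 2, 4, 8 and 24 hours. The primary outcome will be zinc conversion minus calcium conversion at 24 hours for each target ketone. We will not substitute a fast model substrate, whose early plateau could conceal a difference.
6. The better preparation will advance only after its enantiomeric excess is confirmed. For products requiring extended bead reuse, calcium will be the starting choice, because zinc beads should be expected to retain little activity after roughly six cycles.

We will replicate the reactions because the recipe is unoptimized and its support comes from one strain. An advantage will not establish a mechanism, as zinc could either assist the yeast's zinc-containing reductase or alter gel permeability. We will not extend the ranking to zinc-independent enzymes or to glucose-driven regeneration, which depends more on intact metabolism.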